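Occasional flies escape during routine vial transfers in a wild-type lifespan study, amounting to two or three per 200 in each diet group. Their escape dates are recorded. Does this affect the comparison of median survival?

No, not in any meaningful way. Losing 1 to 1.5% of flies, evenly across diets, is routine and will have a negligible effect on the medians.

Enter each escapee as right-censored on its escape date, rather than counting it as a death or deleting it. That way it contributes for as long as you knew it was alive. Take the medians from the Kaplan-Meier curves and compare survival with a log-rank test as usual.

Give the number censored per group in the methods or figure legend, and carry on with the study.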